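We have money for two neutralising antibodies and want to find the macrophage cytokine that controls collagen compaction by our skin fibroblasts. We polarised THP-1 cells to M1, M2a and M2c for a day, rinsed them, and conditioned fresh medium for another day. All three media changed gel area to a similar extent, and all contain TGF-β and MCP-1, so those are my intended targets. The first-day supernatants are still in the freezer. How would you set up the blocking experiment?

A shortlist drawn from those media would favour shared, persistent factors and could miss the ones that distinguish the subsets. M1 cells release TNF-α, IL-1β and IL-18 early, so your rinse probably removed them before any fibroblast saw them.

Hold the antibody order. Assay both collections from at least three batches for those cytokines, TGF-β, MCP-1, IL-8, IL-12 and the polarising cytokines. If the M1 signature fades, recreate each subset's mean first-day concentrations with recombinant proteins. Leave out the polarising agents, since LPS/IFN-γ itself alters compaction.

Run gels with plain medium, first-day medium, cocktail, agents preincubated without cells for 24 hours, and cocktail plus those agents. Match serum, preferably at 2.5%, and follow area for 72 hours. Cocktail plus agents should reproduce the first-day medium's effect. If it fails, revisit the ingredients and active doses.

Once it passes, compare the cocktails alone and omit factors one at a time to choose your antibodies. The responsible cytokines are not established, and this search can find only those you include.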